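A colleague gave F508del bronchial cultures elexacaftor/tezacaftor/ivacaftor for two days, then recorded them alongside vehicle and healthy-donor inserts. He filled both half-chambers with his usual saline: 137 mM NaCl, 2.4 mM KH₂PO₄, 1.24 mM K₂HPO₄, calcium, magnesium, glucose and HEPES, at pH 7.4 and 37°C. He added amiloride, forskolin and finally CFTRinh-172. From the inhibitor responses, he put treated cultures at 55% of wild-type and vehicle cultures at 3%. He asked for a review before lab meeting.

Read the bath recipe first, because the traces cannot reveal whether it has depressed the rescue. HEPES salines often leave out phosphate, which lowers corrector-rescued F508del current while sparing wild-type current and so understates the percentage. His recipe has about 3.6 mM phosphate on both sides, with plenty of the apical sodium that its effect requires. That problem is absent, and the review can follow the normal course.

1. Confirm that all three groups went through the same additions and had acceptable resistance. Exclusions should follow one rule for every group.

2. Check that the current settled after amiloride. This drug blocks epithelial sodium channels while leaving sodium in the bath, so it was the right way to remove their contribution.

3. Check that each trace reached a plateau after forskolin and another after CFTRinh-172. The difference between those levels, divided by insert area, is the CFTR current, I.

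4. Keep that inhibitor response as the readout. Cultures given the triple combination carry substantial CFTR current before forskolin arrives, and the forskolin step alone would miss it. He chose correctly.

5. Recompute 100 × I(treated)/I(wild-type) from the group means, and repeat the calculation for vehicle. Display both percentages so that the audience can see how much the drugs added.

6. Plot the individual inserts, state how many donors they represent, and put the saline composition on the slide. Inserts from a single donor describe that donor and say little about variation between people.

Provided these routine checks hold, he should present 55% of wild-type against 3% for vehicle, exactly as he calculated. His solution was suitable and his normalization was sound. He does not need to spend more cultures on a buffer comparison or describe the value as an underestimate caused by the bath.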